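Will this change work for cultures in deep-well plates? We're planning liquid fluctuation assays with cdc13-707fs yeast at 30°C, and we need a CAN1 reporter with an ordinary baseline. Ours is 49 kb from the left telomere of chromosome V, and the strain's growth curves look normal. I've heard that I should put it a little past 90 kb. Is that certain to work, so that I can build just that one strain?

It is the best first choice, since with your allele, arm and temperature the rate returns to wild type just beyond 90 kb. But build the wild-type partner too, because a matched comparison is what shows that your particular insertion is unaffected.

You do have good reason to move. Normal growth curves conceal resection that leaves easily mutated single strands as far in as about 70 kb. Your present site should mutate at around four times the wild-type rate.

To test a site, make it the only CAN1 location in both backgrounds. Start at least twelve independent wells per strain from small inocula and grow them together at 30°C. Plate for viable and canavanine-resistant cells, incubating at 23°C. For each well, find μ from μ = f/ln(Nμ), where N is total cells and f is the resistant fraction. Then set the two medians side by side with their 95% confidence intervals.

Run that test on a site just past 90 kb first, and adopt it once the rates match.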